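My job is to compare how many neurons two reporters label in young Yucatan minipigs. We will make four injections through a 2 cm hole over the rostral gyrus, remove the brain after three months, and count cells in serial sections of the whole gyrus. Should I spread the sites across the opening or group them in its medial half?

Months will pass while the access point can move relative to the targets. Whenever such movement changes what is observable, missing material gets mistaken for missing signal. Here, skull remodeling may well cover the lateral sites, and anyone looking back through the hole could blame the reporter.

That error requires the hole to limit what I count, though. My sections will include the whole gyrus, whatever bone lay above it. Burial cannot remove a cell from the tally.

I will spread the injections. Wider spacing helps me assign each labeled patch to its reporter, so I will use the full opening, avoid vessels, and count every patch in the sections.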